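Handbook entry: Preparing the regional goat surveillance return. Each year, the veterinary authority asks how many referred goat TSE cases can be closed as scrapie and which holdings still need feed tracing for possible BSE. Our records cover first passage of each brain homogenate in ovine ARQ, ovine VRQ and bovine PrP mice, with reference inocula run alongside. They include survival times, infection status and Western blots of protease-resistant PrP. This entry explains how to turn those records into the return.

The usual shortcut is to count 21K unglycosylated bands as scrapie and 19K bands as BSE. It can send investigators to the wrong farms because the recipient helps determine the band. BSE can yield 21K in some mice, and scrapie often yields 19K in VRQ and bovine PrP mice.

1. Confirm that all three lines received aliquots of one homogenate and had their own BSE and scrapie references. Even lines with identical PrP can behave differently.
2. Count 19K, 21K and mixed brains individually, so that minority patterns stay visible. Any 19K keeps BSE open, and a few 21K brains neither exclude it nor prove contamination.
3. For each line, multiply the fraction positive by a survival score, omitting negative mice lost before day 100. Score the mean survival of positives as 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 thereafter. This efficiency captures both frequency and speed of disease.
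4. Flag cases whose VRQ efficiency is below both their ARQ and bovine efficiencies. This is the central comparison, because BSE transmits relatively poorly to VRQ mice and scrapie is not expected to share that profile.
5. Examine glycosylation in bovine PrP mice, because BSE is mostly diglycosylated and scrapie-derived 19K is much less glycosylated. Wild-type RIII mice, if available, should give 19K for BSE and 21K for scrapie.
6. Close a case as scrapie only when the profile and blots both support it. Refer BSE-like cases for tracing. List conflicts or poor transmission in every line as inconclusive, so that they do not inflate the scrapie total.

State in the return that these criteria rest on thin evidence and are untested on mixed infections. Low titre can distort a profile, and blot methods vary, so check that our own references separate as expected.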